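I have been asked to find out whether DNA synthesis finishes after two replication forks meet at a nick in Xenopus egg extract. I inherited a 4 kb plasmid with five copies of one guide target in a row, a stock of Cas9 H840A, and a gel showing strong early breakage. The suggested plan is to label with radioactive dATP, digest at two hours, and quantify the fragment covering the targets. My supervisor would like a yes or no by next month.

First I need to rebuild this plasmid with one target. Five should collapse most molecules, but they can suppress the synthesis I want to detect, so a "no" would mean little. Lingering Cas9 is the likely obstacle, though that is unproven. Watching the linear band vanish won't help, since it can become large products without finishing synthesis.

I'll add nickase for the last ten minutes of licensing, include nuclease-dead Cas9, and plan six replicates, because one target gives weak, variable collapse.

That makes the baseline essential. Early undigested samples give me the collapsed fraction, f = 2L/(L + C), from the linear and circular monomers. I'll extract the two-hour samples with phenol–chloroform to retain large products, digest, and normalize the target fragment to a control fragment and then to the nuclease-dead reaction. Repair means exceeding 1 − f/2, allowing for replication efficiency. If f were 0.2, I would get 0.9 with no repair at all.

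If I land on baseline, I'll try gel-purified, endonuclease-nicked circles protected by Tet repressor before answering no.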